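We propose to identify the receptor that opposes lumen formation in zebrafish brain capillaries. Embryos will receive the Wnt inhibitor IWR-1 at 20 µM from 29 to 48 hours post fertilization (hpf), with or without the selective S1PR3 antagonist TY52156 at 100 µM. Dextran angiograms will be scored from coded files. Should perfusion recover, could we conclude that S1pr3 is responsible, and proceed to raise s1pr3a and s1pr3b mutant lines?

Colleague's comments. Judging perfusion invites observer bias, but coding the files answers that objection.

What concerns me is that the protein's identity is inferred wholly from a compound's reputation in distant animals. A drug that prefers one member of a family there may prefer another here. The effect is then real and repeatable, so nothing in the data reveals that it has been misassigned.

In this proposal, "selective" refers to mammalian receptors. I do expect perfusion to recover, and you could then spend months breeding mutants in the wrong genes.

At 100 µM in embryo water, TY52156 behaves as a selective antagonist of zebrafish S1pr1. Binding hasn't been measured, and receptor divergence remains a conjecture, but the assignment fits the tissue, which expresses s1pr1 and s1pr5a with very little s1pr3b. Agreement with VPC23019 wouldn't support S1pr3 either, because at 50 µM it appears to block four subtypes.

Make target assignment your first milestone. Overexpress s1pr1, s1pr2, s1pr3a and s1pr5a individually by mRNA injection at the one-cell stage, apply TY52156 or vehicle from 5.5 to 24 hpf, and compare the proportions with defects. Only the s1pr1 group should improve. Then test transient s1pr1 knockout under IWR-1 before committing to any stable line.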